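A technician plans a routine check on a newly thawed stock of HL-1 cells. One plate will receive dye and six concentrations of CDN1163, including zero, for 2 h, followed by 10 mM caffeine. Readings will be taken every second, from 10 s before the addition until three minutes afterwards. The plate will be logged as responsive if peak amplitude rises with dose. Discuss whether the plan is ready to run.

Model answer: The plan relies on a positive control, and a control with more than one action can mislead when its whole response is taken as a measure of one of them. CDN1163 seems to be such a compound. It lengthens half-decay from roughly 3 s to as much as 50 s, possibly by slowing Na⁺/Ca²⁺ exchange, so activators that leave clearance alone may be undervalued when scaled to it.

For that error to arise, something must be graded against CDN1163, or its response must be read as a quantity of SERCA activation. Here the only output is whether the plate responds. A dose-dependent rise in amplitude is just what this compound produces in HL-1 cells after 2 h, and the sampling is fast enough to capture it. This is a sound use of CDN1163, and the plan can run unchanged.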